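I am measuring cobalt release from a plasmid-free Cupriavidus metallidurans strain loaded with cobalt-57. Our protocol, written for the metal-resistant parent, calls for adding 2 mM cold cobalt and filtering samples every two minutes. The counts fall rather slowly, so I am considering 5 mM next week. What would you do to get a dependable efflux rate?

First measure the cobalt concentration that halves this strain's growth, and try chasing at about a tenth of it, still far above the tracer. Near the inhibitory level, incoming cobalt can impair cells and dilute their internal label, so adding more may slow release. Compare several doses, measuring total cobalt by ICP-MS before and after each. If slower release accompanies soaring cobalt content, lower the dose, and don't infer that total export dropped. This guidance comes from limited zinc evidence, so your dose series is the check for cobalt.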